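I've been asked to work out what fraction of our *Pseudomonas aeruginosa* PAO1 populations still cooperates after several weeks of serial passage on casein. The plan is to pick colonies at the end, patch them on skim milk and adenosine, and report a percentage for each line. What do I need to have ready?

My first instinct is to count halos. But rpoS mutants pass both tests while cheating: they grow poorly alone and outgrow cooperators when rare. They could be a quarter of my population.

So I also need ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the only nitrogen source. Every isolate goes on it, beside the ancestor and its rpoS null mutant, for 24 hours at 37°C. Little or no growth probably means RpoS loss. I'll pour those plates and exclude such isolates from my cooperator count, whatever their halos.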